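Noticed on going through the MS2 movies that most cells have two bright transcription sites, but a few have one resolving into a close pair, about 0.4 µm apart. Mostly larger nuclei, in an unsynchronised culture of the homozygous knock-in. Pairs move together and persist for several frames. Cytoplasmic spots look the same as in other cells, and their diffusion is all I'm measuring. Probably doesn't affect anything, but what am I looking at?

Almost certainly sister chromatids. Once the locus has replicated, each sister can transcribe, so one allele's site resolves into two spots. Cohesin keeps them tethered, which explains why they move together, and 0.4 µm is a typical separation. The larger nuclei fit too, since these would be cells in S or G2 in my unsynchronised culture.

Seeing only one of the two sites split is also expected. Both sisters have to be active at once and far enough apart to resolve, and at this distance a pair lying along z would look like a single spot. An extra copy of the locus would generally give a separate, independently moving site, and a released transcript would be dimmer and soon wander off.

This doesn't affect my cytoplasmic diffusion measurements, so I'll keep these cells in and carry on, with nuclei masked out of the tracking as usual. If I want a check from the existing movies, I can plot the two spots' intensities over time, as sisters can fluctuate separately. EdU with integrated DAPI intensity would confirm the cell cycle stage, but isn't worth doing for this. It would only matter if I later measured bursting or nascent RNA, when I'd need to treat a doublet as one replicated allele with two gene copies.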